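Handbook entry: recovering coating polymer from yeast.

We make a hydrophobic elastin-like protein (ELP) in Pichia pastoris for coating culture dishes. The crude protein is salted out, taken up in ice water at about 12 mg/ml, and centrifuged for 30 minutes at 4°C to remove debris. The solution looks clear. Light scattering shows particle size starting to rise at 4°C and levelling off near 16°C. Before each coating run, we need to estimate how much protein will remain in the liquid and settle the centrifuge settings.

The centrifuge runs at the very start of this protein's aggregation range, well below its end. Most ELP should therefore stay in the supernatant. However, clear solutions can hold early aggregates, and the customary long spin costs product, probably by sedimenting more of them.

1. Confirm the range at working concentration by dynamic light scattering, in 2°C steps from 0°C. Concentration shifts the onset. Treat sizes only as trends.
2. Remove any extraction urea by precipitating with the lowest effective ammonium sulfate concentration, trying 0.4 M. Do not add urea to protect yield, because 4 M can prevent the transition even at 50°C.
3. Resuspend in about 7.5 ml of cold water per gram of pellet to redissolve the ELP.
4. Spin aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes. Check their temperatures afterward, since warming may add to losses.
5. Measure ELP in both fractions by gel densitometry, correcting for dilution and volume. Loss is pellet ELP divided by total ELP, and expected supernatant mass is input × (1 − loss).
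6. Adopt the shortest spin that clears contaminants, starting with 2 minutes. This choice matters most. Until you have measurements, expect to keep about four fifths after a brief spin and two thirds after half an hour.
7. Leave the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C. Warming completes aggregation, so the product now pellets.
8. Redissolve it cold, and check purity by gel and nucleic acid by A260/A280, to confirm that the brief spin was sufficient.

The recovery estimates have a narrow basis, so repeat steps 4 and 5 for each new protein or rotor.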